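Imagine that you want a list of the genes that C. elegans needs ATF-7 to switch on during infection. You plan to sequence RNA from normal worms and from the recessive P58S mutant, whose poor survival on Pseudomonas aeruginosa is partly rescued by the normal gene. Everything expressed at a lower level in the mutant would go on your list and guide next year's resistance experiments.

Low expression in a missense mutant can reflect what the altered protein does, even when the allele is recessive and rescuable. P58S is such a case. Knock it down, and the target reporter recovers while survival partly improves. Knock down normal ATF-7, and survival worsens. Nulls keep roughly normal basal expression but fail to induce targets.

Your list would therefore mix genes repressed by the mutant with genes that need the normal factor. Confirm the reversal using knockdown and empty vector in both strains. Then build the list from nulls and wild type, each infected and uninfected, selecting genes whose induction disappears.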